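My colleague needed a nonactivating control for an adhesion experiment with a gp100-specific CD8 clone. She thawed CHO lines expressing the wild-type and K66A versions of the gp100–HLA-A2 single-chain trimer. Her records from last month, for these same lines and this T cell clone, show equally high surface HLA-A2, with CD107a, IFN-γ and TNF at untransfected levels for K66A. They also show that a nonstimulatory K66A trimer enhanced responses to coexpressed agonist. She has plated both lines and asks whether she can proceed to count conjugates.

**Review**

She can go ahead with K66A.

This mutation causes trouble when it is chosen on the strength of work with other peptides and receptors. Hotspots do not transfer reliably, so a new TCR may still respond, and some trimers lose surface expression despite their tethered peptide. For an untested TCR, V152E would be the better first construct.

Her choice, however, rests on measurements with the very receptor, peptide and cell lines she is using. All three activation readouts are at background at high ligand density, where residual recognition would be most apparent. Expression matches wild type, and the enhancement of agonist responses indicates working CD8 binding. Rebuilding the control would cost weeks and replace a validated reagent with one that still needed validation.

The experiment can follow the usual routine.

1. Let the thawed lines recover, and stain a sample of each for HLA-A2 on the day of the assay, as she would with any stable transfectant.
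2. Label the T cells and CHO cells with different dyes, and wash away the excess.
3. Mix the T cells with wild-type, K66A or untransfected CHO cells in replicate tubes. Keep the cell ratio, volume and incubation time the same throughout.
4. Resuspend every sample with the same force, fix it, and count events positive for both dyes by flow cytometry. Do not apply a singlet gate, which would discard the conjugates.
5. Divide the double-positive events by all events containing a T cell, and compare this fraction among the three targets across independent repeats.

She can read the difference between wild type and K66A as adhesion that depends on TCR recognition. Her methods section should cite her own validation and describe the control as nonactivating for this clone. If she later changes the peptide or TCR, she will need to validate the new pairing.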